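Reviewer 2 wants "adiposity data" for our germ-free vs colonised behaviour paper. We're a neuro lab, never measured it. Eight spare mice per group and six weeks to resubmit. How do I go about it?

Weigh dissected fat pads from your spare mice. It's a standard adiposity measure, takes about a day, and needs only dissection tools and a milligram balance. Pads alone should satisfy this request. Skip EchoMRI even if a nearby core offers it, because it can score a variable share of the enlarged germ-free caecum as fat and make those mice look fatter than they are.

Match age, sex and diet to your behavioural cohort, and practise on two or three surplus mice, ideally with someone from a metabolism lab. Take the germ-free mice out on the day, saving faeces to confirm their status, and have one person dissect all the pads blind, with the groups in mixed order.

Have a colleague weigh, cull and code each mouse, then remove the caecum, which would give away the group. They should weigh it full, because it can add several grams to a germ-free mouse and distort percentages. Peel back the skin for the inguinal pads, which lie over the flank and upper thigh, and remove their lymph nodes. Then take the gonadal pads from the abdomen, trimming off reproductive tissue, and the retroperitoneal pads behind the kidneys. Always take both sides, blot and weigh immediately.

Report individual pad weights in milligrams, alongside body weight minus caecum, with confidence intervals for the group differences. Eight per group will only detect large differences, so word a null result cautiously. Fix one gonadal pad in formalin and freeze the other with some plasma, in case the reviewer comes back wanting adipocyte size or leptin.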